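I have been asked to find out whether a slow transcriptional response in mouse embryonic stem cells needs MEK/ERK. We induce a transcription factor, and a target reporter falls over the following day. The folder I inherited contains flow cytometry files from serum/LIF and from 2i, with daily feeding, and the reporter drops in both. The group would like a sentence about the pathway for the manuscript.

I can only write "independent" if ERK stayed off, and 2i does not guarantee that. Its CHIR99021 lets phosphorylated ERK (pERK) return from roughly 8 hours after feeding, even in uninduced cells. Most of our assay could have run with ERK active.

The condition I really need is 1 µM PD0325901 alone in serum/LIF, which should suppress pERK all day. Nanog autorepression disappears there although it survives 2i. Alongside it I'll run no inhibitor, 3 µM CHIR, and both drugs, adapting everything for two passages.

Other groups report mixed results, so I'll blot our own cells for pERK and total ERK at 1, 4, 8, 12, 16, and 24 hours, with PD and 2i on one membrane.

Each medium needs confirmed induction, its own uninduced control, and three biological replicates. I'll calculate repression as 1 − (induced/uninduced) from background-subtracted medians.

If repression vanishes with PD alone but remains where pERK returns, I'll infer dependence and cross-check with 2 µM SU5402 without CHIR. I'll claim independence only if it survives suppression verified from start to finish.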